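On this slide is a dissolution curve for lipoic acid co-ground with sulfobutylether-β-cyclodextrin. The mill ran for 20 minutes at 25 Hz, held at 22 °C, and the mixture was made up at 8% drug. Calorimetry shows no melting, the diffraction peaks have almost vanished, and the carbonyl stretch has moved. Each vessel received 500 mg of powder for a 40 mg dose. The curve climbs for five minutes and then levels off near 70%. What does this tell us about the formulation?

Measure the intact drug in the powder before you interpret that curve. Its vertical axis assumes that 40 mg went in. If only 28 mg did, you are looking at complete dissolution.

A shortfall of roughly a third is plausible for milled lipoic acid. The probable cause is heat and shear at the points of impact, which a thermostat cannot remove. Our three solid-state results offer no protection, since they prove neither chemical survival nor inclusion.

Begin with several portions of freshly made powder, and an unmilled mixture to show that extraction works. Sonicate each in half methanol, half water by volume, filter, and run HPLC with detection at 215 nm.

Next, calculate the loading, which is intact drug mass over powder mass. That loading over the nominal 8%, corrected for any change in moisture, is your recovery.

Should recovery be poor, try a longer extraction, then rinse the jar and balls and assay the washings. Drug stuck to steel is a different problem from drug destroyed.

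Now set the sample mass to dose over measured loading. A loading of 5.6%, for instance, would call for about 714 mg.

With a gap that large, however, you should change the preparation, since the additional powder brings additional cyclodextrin and whatever the drug became. If you are tied to the mill, turn the energy down and sample over time, looking for a point where crystals have gone and content still holds.

Otherwise, dissolve the cyclodextrin and then the drug, 1 g altogether, in 50 mL of water at 40 °C. Freeze-dry one lot, spray-dry another at 120 °C inlet and 54 °C outlet, and compare recoveries. Little is established across different cyclodextrins, so assay every route.

Finally, repeat the dissolution test and measure both the solution and any residue. Together they should equal the assayed dose.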